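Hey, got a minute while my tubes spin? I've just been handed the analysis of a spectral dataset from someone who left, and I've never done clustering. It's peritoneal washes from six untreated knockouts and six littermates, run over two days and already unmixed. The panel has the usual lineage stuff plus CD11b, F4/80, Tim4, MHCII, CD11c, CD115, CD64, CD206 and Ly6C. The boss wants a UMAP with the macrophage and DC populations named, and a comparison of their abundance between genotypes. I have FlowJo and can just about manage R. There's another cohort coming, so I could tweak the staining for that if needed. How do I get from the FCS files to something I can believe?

I'd gate the main populations by hand in FlowJo, then cluster with FlowSOM. Agreement between the two is your best check, and the UMAP is just the picture.

- Check unmixing on marker pairs, trim unstable time periods and export live CD45+ singlets without T, B, NK cells or granulocytes. Don't require CD11b, or you'll lose cDC1s.
- In R, follow the CATALYST workflow. Arcsinh transform, starting with a cofactor around 6,000 for Aurora data and adjusting until negatives form one peak.
- Cluster all mice together on your myeloid markers into about 20 metaclusters, merge using the heatmap, and plot 5,000 cells per mouse.
- Colour the UMAP by day. If genotypes were run on separate days, you'll need the next cohort to separate batch from biology.

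Large macrophages are F4/80-high CD64+ and mostly Tim4+. Small macrophages are F4/80-low MHCII+ CD115+ CD11c-negative and often CD206+, while monocytes are Ly6C-high CD115+. DCs are CD11c+ MHCII+ CD115-negative CD64-negative. F4/80-low MHCII+ cells with both CD115 and CD11c include macrophages and probable DCs, which CD64 and CD206 won't cleanly separate, so label them as mixed.

Compare per-mouse percentages of CD45+ cells, plus absolute counts if available, with genotype and day in the model and FDR correction. Believe differences that survive a new random seed, manual gating and counting the mixed cells as each lineage in turn.

Next time, add CD226, XCR1, SIRPα and counting beads, and keep cells cold to preserve CD115. Also stain for intracellular RELMα, with a fluorescence-minus-one control, to split the mixed cells in untreated mice: positives are macrophages and negatives are probably DCs.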